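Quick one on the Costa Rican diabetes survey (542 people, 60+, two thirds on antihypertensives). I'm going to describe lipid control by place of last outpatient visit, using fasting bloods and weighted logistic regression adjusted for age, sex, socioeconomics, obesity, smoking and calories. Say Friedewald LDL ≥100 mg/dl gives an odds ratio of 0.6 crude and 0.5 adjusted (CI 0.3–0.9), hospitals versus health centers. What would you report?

Let's follow an LDL particle from the participant to the result. It circulates for a few days, at a concentration reflecting the past several weeks of diet and treatment, so an overnight fast barely disturbs it. Then it enters a tube, waits, travels and is spun down. Its cholesterol is stable through ordinary chilled handling. Because this is survey blood, its journey also shouldn't depend on where its owner last saw a doctor. We have little reason to blame handling for a difference between settings.

At the analyser, our particle is never measured directly. We take total cholesterol and subtract HDL and a fifth of the triglycerides. If it is surrounded by triglyceride-rich particles, through diabetes or an incomplete fast, we can underestimate LDL, and above 400 mg/dl the formula shouldn't be used. Could that halve the odds? With an LDL standard deviation of roughly 35 to 40 mg/dl, we would need about 15 mg/dl more underestimation across hospital patients than across health center patients. That requires a very large triglyceride imbalance, which is unlikely and easy to check in our data.

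Back in the body, the particle is cleared faster if its owner takes a statin, and hospital patients may be treated more intensively because they have more cardiovascular disease. That could explain much of the association. The lower LDL would still be real, so our description holds, although we couldn't credit it to better hospital care.

We would report that people last seen at a hospital had about half the adjusted odds of LDL ≥100 mg/dl compared with those last seen at a health center (OR 0.5, CI 0.3–0.9; crude OR 0.6). We'd present this as a cross-sectional association of imprecise size, alongside weighted prevalences, since half the odds doesn't mean half the prevalence, and state any exclusions for high triglycerides.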